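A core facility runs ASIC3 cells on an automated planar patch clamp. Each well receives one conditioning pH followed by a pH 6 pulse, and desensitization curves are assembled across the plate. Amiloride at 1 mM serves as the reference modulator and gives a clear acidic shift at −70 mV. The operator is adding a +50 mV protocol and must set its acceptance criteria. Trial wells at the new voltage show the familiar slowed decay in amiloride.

**1. Should the new plates be required to show the same midpoint shift?**

No, because good plates would fail. Expect roughly a fifth as much, or about 0.1 pH units. Positive voltage weakens pore binding of the charged drug, which probably relieves both block and the shift. Slowed decay is voltage-independent, so the trial wells offer no reassurance.

**2. How should the operator set the criteria?**

She should run concurrent drug and control wells at each voltage, matching calcium and internal solution. Conditioning starts from pH 8 and lasts 20 seconds, with longer times checked, and only this step contains drug. Points should lie 0.05–0.1 units apart around the control midpoint and extend into the acidic range. She then fits normalized current to 1/[1 + 10^(n(pH50 − pH))], leaving n free, and calculates control-minus-drug pH50. Shift, block and decay each need their own criterion at each voltage.

**3. Would losing the shift in an E79A line establish an external, voltage-insensitive site?**

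It would not. This extracellular mutation substantially alters drug-free desensitization, so the effect could disappear with binding intact. Even the voltage comparison only suggests a location.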